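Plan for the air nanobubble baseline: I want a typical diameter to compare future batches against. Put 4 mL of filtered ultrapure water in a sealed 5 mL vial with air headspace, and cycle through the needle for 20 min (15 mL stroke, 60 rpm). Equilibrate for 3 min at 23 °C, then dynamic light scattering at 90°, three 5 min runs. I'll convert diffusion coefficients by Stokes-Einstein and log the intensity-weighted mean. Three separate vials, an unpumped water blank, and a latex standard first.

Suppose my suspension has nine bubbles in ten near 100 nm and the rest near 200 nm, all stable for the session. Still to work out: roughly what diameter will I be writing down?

I am picturing bubbles by number, but the instrument weights them by scattered light. Could the larger tenth dominate? It would need to be only nine times brighter per bubble to supply half the signal. In the small-particle limit, scattering rises with diameter to the sixth power, giving a factor of 64. At these sizes and 90°, assuming a red laser, interference reduces that to roughly 35–40. The 200 nm bubbles therefore supply about 80% of the light, giving 0.2 × 100 + 0.8 × 200, or about 180 nm.

Would my comparisons cancel this? The uniform latex standard will read correctly without revealing the weighting, and the blank only checks background. Future batches share the same bias only if their distributions have the same shape. Reducing the large fraction from 10% to 5% would lower my reading to about 165 nm while most bubbles stayed unchanged.

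I expect to write down roughly 180 nm, or about 165–170 nm if the software reports the cumulants Z-average, probably from one unresolved peak. That overstates the typical bubble, which is 100 nm, with a number mean of 110 nm. I would label it as intensity-weighted, record the polydispersity and optical settings, and use nanoparticle tracking for a number-based diameter.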